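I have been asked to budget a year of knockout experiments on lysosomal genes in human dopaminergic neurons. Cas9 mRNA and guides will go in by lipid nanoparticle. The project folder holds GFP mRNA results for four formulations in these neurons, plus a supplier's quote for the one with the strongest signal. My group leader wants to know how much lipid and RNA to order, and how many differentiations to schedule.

Every line of this budget depends on how much editing a dose buys, and nothing in the folder measures that. GFP needs one short transcript to arrive, whereas our knockouts need a long transcript and a small guide working in the same neuron. A particle several times brighter could be the poorer editor, so I cannot even assume that the quote covers the right product. Evidence on how often that happens is thin, and I have no conversion factor.

I will therefore cost a pilot first, using small amounts of all four formulations. Each gets Cas9 mRNA and the same chemically modified guide, 1:1 by mass, at 125 ng total RNA per 20,000 cells in 100 µL and at one lower dose, in triplicate. I will sequence after about two weeks, since indels build slowly in neurons, and compare mean indel fractions at each dose alongside viability.

Once the leader holds up with fresh particles and another differentiation, its working dose will set the order, and its editing and survival will guide the culture schedule. Until then, the quote stays unsigned.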